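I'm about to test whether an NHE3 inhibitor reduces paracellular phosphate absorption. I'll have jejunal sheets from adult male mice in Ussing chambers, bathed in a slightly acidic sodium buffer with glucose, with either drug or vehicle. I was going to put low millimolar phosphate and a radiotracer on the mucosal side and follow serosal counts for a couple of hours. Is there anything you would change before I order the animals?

Move your main comparison to a gradient of about 70 mM. Flux there is much larger and about equal in either direction. At 2 mM, absorption outruns reverse flux, so you couldn't assume that a drop with the drug was paracellular. My money is on a carrier for that extra flux, and NaPi-IIb is my first suspect.

If you keep a low concentration arm, order enough mice for paired sheets under both treatments. Clamp them to 0 mV, and give one sheet phosphate and tracer mucosally and its partner the same serosally. Call the flux mostly passive only if they agree. If absorption wins, I'd try a NaPi-IIb inhibitor first, since taking out sodium would also disturb NHE3. If that evens things up, divide blocked or reverse flux per area by donor concentration for passive permeability. If it doesn't, report just total permeability.

The high gradient exceeds what a mouse's gut normally holds, so don't infer the passive share in vivo from it. Judge the drug on permeability at 70 mM against vehicle.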